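Azide is given to yeast to test whether movement inside cells needs energy. Added directly, it slows particles far more than the same dose given after a sugar-free wash. Direct addition probably acidifies the cells more, though why washing protects them is unknown.

Fluorescence from frozen and thawed leaves is used to rank cereals for hardiness. Late-winter leaves predict survival better than freshly hardened ones, possibly because their membranes need natural frosts first. In each case, fixing the challenge leaves the material's prior experience free to affect the answer.

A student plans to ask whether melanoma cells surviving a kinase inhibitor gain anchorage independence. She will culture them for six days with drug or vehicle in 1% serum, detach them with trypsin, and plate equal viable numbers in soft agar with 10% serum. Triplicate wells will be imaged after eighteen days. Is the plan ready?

Look at the stage before the assay, since whatever state it induces may persist into the measurement.

| Case | Earlier experience | Fixed test |
|---|---|---|
| Yeast | Wash or no wash | Azide dose |
| Cereal | Weeks of frost or few | Freezing and thawing |
| Melanoma | Six days in 1% serum | Full-serum agar |

Her arms share one history, so she cannot see what it does. If it depresses the vehicle cells, she may mistake protection of an old ability for the appearance of a new one.

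The analogies cannot establish that direction, but the colorectal line LS174T suggests it. Five days in 3% serum almost removes its colony formation, and agar with 10% does not restore it. The reason is unknown, and melanoma cells need checking.

She should first plate untreated cells grown for six days in 1% and in 10%. If their efficiencies agree, her pair suffices. If the 1% cells fall short, she should include both serum-matched and full-serum controls, and treat at both levels before claiming a general gain.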